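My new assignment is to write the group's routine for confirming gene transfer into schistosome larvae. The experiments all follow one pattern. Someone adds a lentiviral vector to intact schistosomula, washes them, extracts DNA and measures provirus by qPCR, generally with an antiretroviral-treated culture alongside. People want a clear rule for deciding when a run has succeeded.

My instinct is to require a drop with the drug, but that rule could reject good runs. Whole schistosomula can give as much signal with an inhibitor as without, while still yielding integration junctions. I cannot blame only poor AZT activation, since nevirapine needs none and can behave likewise. Exclusion or export of the drugs is possible but untested.

So my rule needs two things that bypass drug delivery. First, the signal from DNase-treated vector must disappear when a matched dose spends two hours at 65°C. I will check early and late cDNA at 24–48 hours, as well as provirus.

Second, I need junctions, because heating cannot exclude DNA carried in by intact particles. Reads must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. I will remove duplicates, merge sites within 250 bases, and look for the terminal CA directly meeting host DNA, expecting only a small minority to qualify.

Since the drug evidence comes from one laboratory, inhibitors can stay as exploratory arms. Testing the same stocks in mammalian cells will tell me only whether the reagents work.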